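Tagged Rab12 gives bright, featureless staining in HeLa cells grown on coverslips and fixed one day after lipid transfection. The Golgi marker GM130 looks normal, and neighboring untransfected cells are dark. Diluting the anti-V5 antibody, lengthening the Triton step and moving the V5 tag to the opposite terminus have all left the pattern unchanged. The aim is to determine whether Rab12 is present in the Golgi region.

**Likely cause:** Overexpressed soluble Rab12 is covering the Golgi signal. Both tag orientations produce this pool, and fixation makes it impossible to wash away.

**Remedy:** Extract the cells before they meet any fixative.

1. Rinse twice with chilled buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate).
2. Apply 40 µg/mL digitonin in the same buffer, on ice, for 5 minutes to open the plasma membrane selectively.
3. Rinse, apply 5× buffer for 5 minutes, and rinse with 1×.
4. Proceed with normal fixation and staining.

**Verification:** Success varies between labs. Process unextracted and untransfected coverslips in parallel, and look for reduced haze, unchanged GM130 morphology and V5 confined to transfected cells.

**Adjustments:** Increase digitonin exposure if a soluble GFP control stays in the cytoplasm. Decrease it if cells peel off or the Golgi distorts. Use 1× buffer throughout if Rab12 is lost entirely.

**Limitation:** Loosely attached protein may also leave, so a dark compartment could still carry Rab12 in living cells.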